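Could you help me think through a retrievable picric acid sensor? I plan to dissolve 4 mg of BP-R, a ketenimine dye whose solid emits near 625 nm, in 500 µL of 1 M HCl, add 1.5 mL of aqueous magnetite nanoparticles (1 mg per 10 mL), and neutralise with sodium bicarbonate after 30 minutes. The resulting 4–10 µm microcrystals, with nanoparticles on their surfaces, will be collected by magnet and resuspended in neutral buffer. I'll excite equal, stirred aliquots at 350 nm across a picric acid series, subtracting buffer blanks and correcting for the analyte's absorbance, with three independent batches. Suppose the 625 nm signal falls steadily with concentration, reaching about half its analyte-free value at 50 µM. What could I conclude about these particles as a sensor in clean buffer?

My first question is whether the magnetite survives. I have 0.15 mg, about 0.65 µmol, which would consume only 5 µmol of the 500 µmol of acid, so time is what limits the attack. In 0.25 M HCl at room temperature, I'd roughly expect dissolution to take hours or longer. Thirty minutes should etch it, but collecting decorated crystals by magnet shows that enough remains.

Next I'd check light competition. With an extinction coefficient of roughly 13,000 per molar per centimetre, 50 µM picrate absorbs about 0.65 across a 1 cm cuvette, halving the excitation at its centre. That could mimic the whole response, but you correct for it, and picrate barely absorbs at 625 nm. A corrected half means a raw signal near a quarter. Scattering makes the correction imperfect, but erasing the effect would require roughly twice the assumed optical path, which is unlikely in a dilute suspension.

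Taking the halving as the corrected value, I'd conclude that these magnetically collectable particles sense picric acid, present as picrate, by quenching at tens of micromolar in clean buffer. The apparent Stern–Volmer constant is roughly 2 × 10⁴ per molar if that plot is linear. Selectivity, detection limit, mechanism and reuse would each need their own measurements.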